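A single bright spot in a super-resolution image can conceal several silica nanoparticles. Without serum, particles that look well separated in liquid can gather on cells into masses that defeat counting altogether, probably because they lack a protective coat of protein.

Neuroscientists meet a statistical version when they group neural responses to count how many quantities a brain area encodes. The best-scoring grouping tends to give too few, probably in part because responses to related quantities merge. Nothing physically sticks, yet the arithmetic is alike: whatever a method cannot separate, it records as one.

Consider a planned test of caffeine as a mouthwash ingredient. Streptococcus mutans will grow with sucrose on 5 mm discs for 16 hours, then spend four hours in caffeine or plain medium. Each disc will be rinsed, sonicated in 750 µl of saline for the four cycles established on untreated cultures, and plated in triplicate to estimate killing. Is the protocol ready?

Its count relies on a separation verified under one condition and trusted under another. If the second condition holds units together, they vanish from the tally while remaining in the sample. A colony, like a spot or a response cluster, may stand for one unit or many, and untreated discs offer no more assurance than nanoparticles examined before they meet cells.

Caffeine is known to toughen such biofilms within four hours, apparently through a stress-induced surface lectin that links cells to the existing matrix. Four cycles leave large aggregates, so living cells would probably be scored as killed.

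The protocol first needs calibrating on its most resistant condition. Sonicate treated and untreated pilots for 4, 8, 12 and 16 cycles of ten seconds on and ten off in an ice-cold cup horn. In at least three microscope fields, measure the share of cell area in objects larger than a pair. Adopt for all discs the shortest routine that makes this share similarly low without reducing control viability.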